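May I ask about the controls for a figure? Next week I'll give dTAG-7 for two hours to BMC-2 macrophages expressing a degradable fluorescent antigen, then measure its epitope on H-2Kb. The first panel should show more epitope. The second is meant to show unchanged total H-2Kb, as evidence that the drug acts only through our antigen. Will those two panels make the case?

Expect your second panel to go up. Antigen degradation raises total H-2Kb in these macrophages even when the response is specific, so present it as a result in its own right. For panel one, subtract stained parental background and plot drug against DMSO without dividing by H-2Kb, which would shrink the effect.

Add a third panel showing treated parental cells, cells with untagged antigen, and H-2Db, which doesn't present your epitope. If none of these responds while the epitope rises, base your specificity claim on that panel.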